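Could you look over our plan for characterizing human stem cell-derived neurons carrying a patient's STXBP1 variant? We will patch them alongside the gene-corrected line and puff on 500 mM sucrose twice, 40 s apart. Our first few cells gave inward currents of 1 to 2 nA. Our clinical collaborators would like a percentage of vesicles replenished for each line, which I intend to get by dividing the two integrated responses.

Give them relative recovery between lines instead. Sucrose itself can raise access resistance, shrinking the second current and mimicking poor replenishment. It may roughly double, but support for that figure is limited, so measure it in your neurons. About 100 ms before each puff, hyperpolarize by 5 mV and divide that voltage by the peak capacitive current. Report both resistances, and confirm that the lines change similarly. Compare amplitudes too, because if the variant has smaller currents, the same rise will cost it less and could hide a real defect.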